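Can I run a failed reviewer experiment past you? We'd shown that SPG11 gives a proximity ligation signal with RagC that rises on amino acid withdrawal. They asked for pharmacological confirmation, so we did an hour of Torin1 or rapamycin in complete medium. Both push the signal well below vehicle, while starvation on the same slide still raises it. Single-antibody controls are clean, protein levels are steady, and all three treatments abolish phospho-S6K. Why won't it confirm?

Most likely the experiment worked. An hour of Torin1 or rapamycin can drive AP-5/SPG11/SPG15 off lysosomes, below the fed baseline. Starvation changes the Rag nucleotide state and releases mTORC1 from lysosomes, whereas the inhibitors trap it there, where it may exclude SPG11. Phospho-S6K falls either way, so it can't distinguish these states.

That competition is unproven. Inhibition might also raise intracellular amino acids through reduced translation and increased autophagy, pushing the Rags towards their active state. I'd check three things:

1. Stain for mTOR and LAMP1. mTOR should disperse with starvation and stay punctate with both drugs. Check lysosomal SPG11 by imaging or lysosome immunoprecipitation to distinguish real loss from RagC epitope masking.
2. Knock down RAPTOR to remove lysosomal mTORC1. If trapping causes the drop, this should prevent it.
3. Compare fed and starved cells, each with and without 250 nM Torin1 for an hour. If starvation still raises the signal in Torin1, the response doesn't require a change in kinase activity.

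For confirmation, express GDP-locked RagC (S75L or S75N) alone, which should raise recruitment in fed cells, although it recruits mTORC1 too, so competition can't be the whole story. GTP-locked RagA (Q66L) should blunt the starvation response. Compare with wild-type Rags at matched expression.

Show the reviewer the inhibitor data with the mTOR staining, explain why these drugs don't mimic starvation here, and revise any wording that implies mTORC1 inhibition alone increases the association.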